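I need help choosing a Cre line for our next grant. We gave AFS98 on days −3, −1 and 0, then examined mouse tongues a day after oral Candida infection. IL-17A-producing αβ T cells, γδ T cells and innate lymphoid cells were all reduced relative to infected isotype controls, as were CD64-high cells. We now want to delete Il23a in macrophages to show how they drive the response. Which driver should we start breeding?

Hold off on breeding, because your leading candidate is the Langerin⁺ dendritic cell. In the infected tongue, your schedule largely eliminates these cells, whereas Langerin⁻ macrophage-like cells persist at around control levels. The dendritic cells are CD64-high and supply IL-1β, IL-6 and IL-23, so their loss could explain both observations.

First, establish what disappeared, since the evidence for this selectivity is slim. Digest trimmed, minced tongue with trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I for 45 minutes at 37°C, omitting any gradient. Resolve live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, and separate recruits with Ly6C and CCR2. Compare bead counts between antibody and isotype groups, both infected and uninfected.

Next, sort the subsets from infected controls, substituting EpCAM for Langerin, and measure Zbtb46 and Il23a transcripts.

If the lost population expresses both, choose a Langerin-directed driver and verify which tongue subsets it recombines in. A driver chosen for CD64 expression could hit dendritic cells as well as macrophages. In the grant, acknowledge that blockade might also change how surviving cells function.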